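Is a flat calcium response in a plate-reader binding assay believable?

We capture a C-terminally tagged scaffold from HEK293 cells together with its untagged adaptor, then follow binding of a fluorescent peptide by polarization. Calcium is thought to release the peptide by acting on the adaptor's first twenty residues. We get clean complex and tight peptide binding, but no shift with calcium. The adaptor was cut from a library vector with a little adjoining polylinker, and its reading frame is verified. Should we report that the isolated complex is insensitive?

Accepted answer: Your plate reader would give that same flat line if most adaptor molecules lacked the calcium-responsive end. Leftover polylinker may encourage translation to begin at a later methionine. If the scaffold-binding region survives, the shorter adaptor copurifies perfectly well, so good yield and tight binding offer no reassurance.

Begin by looking for in-frame methionines near the start. Allow 0.11 kDa for each skipped residue. A methionine at position 19 would give a protein about 2 kDa lighter, which is easily overlooked on a routine gel.

Next comes the most useful change, which is to get rid of that polylinker. Subclone through a different site, or use a forward primer made of just a clamp, your cloning site, a Kozak element and the first coding bases. Leave residue two as it is, even if alanine would improve the Kozak match, and put no tag on this end. Either alteration could itself spoil the response.

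In parallel, clone an adaptor that begins at the internal methionine on purpose. Read both plasmids all the way from the promoter across the downstream junction.

Purify each with the scaffold and load them next to your existing material, using a gel able to separate species 1–2 kDa apart. You want a single adaptor band running more slowly than the deletion. Two bands, or one level with the deletion, point to shortening, however intense the main band looks. Mass spectrometry or N-terminal sequencing can decide an ambiguous case.

Finally, compare baseline binding and calcium titrations for scaffold alone, scaffold with full adaptor and scaffold with the deletion. If all three look alike, confirm the adaptor's identity before reporting insensitivity.

Plenty of leaders cause no trouble, and the initiation mechanism is plausible but unproven. Removal is simply a cheap precaution, and the side-by-side test tells you what you actually made.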